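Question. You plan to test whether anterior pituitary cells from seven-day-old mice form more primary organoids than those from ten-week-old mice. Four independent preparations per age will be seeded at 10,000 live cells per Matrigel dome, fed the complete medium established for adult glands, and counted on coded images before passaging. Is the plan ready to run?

Model answer. The pups' smaller glands might seem a problem, but seeding equal numbers of live cells takes care of that.

More troubling is that two unlike groups share conditions developed for one. Whichever lies further from its own optimum will be underrated. Soil bacteria ranked for iron-binding compounds on a single carbon source show this: a strong producer can look weak because it needs different food.

Here the adults have their own recipe and the pups must borrow it. Neonatal counts will be too low, inviting the conclusion that age makes little difference.

Factor-rich adult medium suppresses neonatal organoid formation, so the plan needs a second medium. Split every preparation between complete medium and the same supplemented base with only RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin, at their usual doses. This reduced medium greatly raises neonatal yield without detectably changing adult yield. Make it the main comparison, report both media, and confirm that your adult counts hold steady, since a fall would inflate the pups' advantage.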